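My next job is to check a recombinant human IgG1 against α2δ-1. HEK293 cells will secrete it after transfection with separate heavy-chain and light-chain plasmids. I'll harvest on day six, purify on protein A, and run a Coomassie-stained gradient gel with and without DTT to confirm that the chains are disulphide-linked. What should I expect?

I'll be taking faster migration as a sign that chains have parted. Mobility is indirect evidence, and can deceive when the sample might instead be one continuous polypeptide. Soluble truncated α2δ-1 from these same cells drops about 20 kDa on reduction, for no known reason, while mostly uncleaved. Its C-terminus and mass have to be checked directly.

That mistake requires a precursor containing both chains. Mine are translated from separate genes, so no such precursor exists, and the ordinary reading holds.

I expect a band around 150 kDa without DTT, replaced by bands near 50 and 25 kDa with it. I'll run the stained gel as planned and accept that pattern as disulphide-linked heavy and light chains.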